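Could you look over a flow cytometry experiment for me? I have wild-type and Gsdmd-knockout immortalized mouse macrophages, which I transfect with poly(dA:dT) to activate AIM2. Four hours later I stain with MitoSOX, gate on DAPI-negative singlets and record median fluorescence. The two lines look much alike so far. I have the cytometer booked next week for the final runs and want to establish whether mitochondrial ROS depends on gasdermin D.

Calling this response gasdermin D independent would mean judging the wild type by its least affected cells. Ruptured cells fall into the debris, and your DAPI gate discards those with open pores, while knockouts largely remain.

Run both lines, mock-treated and stimulated, with and without 5 mM glycine. Glycine prevents rupture but leaves the pores working, so it can expose wild-type ROS that you currently lose. Add it an hour before transfection and include it in the stain, washes and acquisition buffer.

Before harvesting, assay supernatant lactate dehydrogenase (LDH). Percent release is 100 × (sample − mock)/(fully lysed − mock). Protected wild-type cells should release about as little as knockouts. Otherwise, use less DNA or harvest sooner.

Keep DAPI-positive cells in the analysis, because protected cells still admit small dyes. Divide each median by its matching mock value, and test the genotype-by-glycine interaction across independent runs.

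Evidence for this approach is limited, so verify comparable cell recovery after harvesting, and use microscopy to check that nuclear MitoSOX does not explain any extra brightness.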